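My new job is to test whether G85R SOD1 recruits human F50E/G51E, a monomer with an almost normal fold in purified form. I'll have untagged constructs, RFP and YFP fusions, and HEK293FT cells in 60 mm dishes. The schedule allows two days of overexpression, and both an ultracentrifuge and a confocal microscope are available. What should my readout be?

Whichever I choose, I'll be relying on an engineered protein to stay soluble until something drags it down. But folding well in buffer doesn't guarantee that in a cell, and a probe that drops out by itself looks just like one that has been recruited. Here the probe is the monomer, so counting all of its pellet band would exaggerate what G85R does.

In fact, untagged F50E/G51E is roughly as detergent-insoluble as the ALS mutant A4V after 48 hours in this line. Losing the dimer's support is probably involved, though the substitutions or detergent may contribute. I mustn't be comforted by the human fusions looking diffuse, since inclusions and insolubility are different properties.

So I'll start with monomer alone, beside wild-type and A4V standards, and calculate pellet over supernatant under my exact conditions. If that baseline is high, as I expect, I'll compare it with and without G85R at both 24 and 48 hours. I can't just subtract it, because co-expression can change it.

For association itself, I'll treat cells expressing the fusions with 0.1% saponin for 30 minutes before fixing, and look for monomer retained in G85R inclusions. I'll also express each fusion alone and swap the tags, and call the result inconclusive if it holds in only one arrangement.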